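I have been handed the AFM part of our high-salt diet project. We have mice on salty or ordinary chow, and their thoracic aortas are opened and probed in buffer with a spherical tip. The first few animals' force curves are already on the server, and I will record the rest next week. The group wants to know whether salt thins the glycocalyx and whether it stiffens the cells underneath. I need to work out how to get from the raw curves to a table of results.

Above all, I must label each site as covered or bare before believing its fit. A bare cell often stiffens with depth, so the brush model awards it a short length and a high modulus. If salt merely removed patches of coat, pooled means or medians could persuade me of both thinning and stiffening.

I'll place grids at random, using a 4.5 µm diameter bead, 3 µm spacing and a 0.5 nN maximum load. Curves without a modulus plateau stay in, or I risk filtering out bare sites.

Each curve needs two Hertz fits, F = (16/9)E√R δ^(3/2), with bead radius R and indentation δ. The shallow fit goes near contact and the deep fit near peak load. The deep fit's contact position Z₀ gives me the separation h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the tissue. I'll then fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 for a provisional length L and grafting density N.

With hundreds of curves ready, I'll fit a two-component Gaussian mixture to log deep modulus and log L, take the best of many random starts, and assign each curve to its likeliest component. Long, soft sites are covered and keep L, N and the deep modulus. Short, stiff sites are bare and keep only the shallow modulus.

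Each mouse's row will hold covered fraction, covered-site length and both classes' moduli, with lengths and moduli averaged as logs. I'll add effective coverage, the covered fraction times the mean NL of covered sites.

The software will split anything in two, and the supporting evidence is slim, so I need checks. I want patches on the label maps, covered-site shallow moduli around 0.1–0.5 kPa, and a partial hyaluronidase digest that moves curves to the bare cluster while the centers stay similar. Without staining, my "bare" only means that I detected no brush mechanically.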